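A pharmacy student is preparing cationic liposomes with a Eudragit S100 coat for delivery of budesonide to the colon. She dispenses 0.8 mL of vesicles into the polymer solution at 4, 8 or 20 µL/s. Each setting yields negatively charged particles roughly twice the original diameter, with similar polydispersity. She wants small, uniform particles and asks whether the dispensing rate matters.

1. Does the agreement show that rate is irrelevant?

No. Her additions last 40 to 200 seconds and may aggregate equally, probably as coated, negative vesicles grab later, positive ones.

2. What should she try before deciding?

She should inject everything in about three seconds, and also in one quick shot, into rapidly stirred surplus polymer. She should compare replicate sizes and polydispersities with slow batches and bare vesicles.

3. If clumps remain, is more polymer the answer?

It may be, since scarcity causes aggregation. However, more can also increase size, so she should test lower and higher concentrations.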